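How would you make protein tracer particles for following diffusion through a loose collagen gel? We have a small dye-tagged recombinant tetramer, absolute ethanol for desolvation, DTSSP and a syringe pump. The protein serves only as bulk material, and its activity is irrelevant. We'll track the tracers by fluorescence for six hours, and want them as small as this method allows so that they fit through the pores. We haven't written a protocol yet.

Best answer: People often fret about ethanol denaturing the protein, but you don't need yours to function. The decision that counts is whether the stabiliser gets to act on finished objects or on ones that are still coming together. In the latter case, collisions that would have been undone may be preserved, and each one adds material.

You might be tempted to put DTSSP in from the start to catch the particles young. With a small tetramer, however, diameter increases with the amount present during desolvation, probably because it ties neighbouring clusters together. Oversized tracers could lodge in the collagen and make your gel seem less permeable than it is to the particles you meant to use.

To keep them small, let the ethanol do its work alone and crosslink later. Start with 1 mL of protein at about 3 mg/mL in phosphate-buffered saline. Pump in four volumes of ethanol at 1 mL/min, stirring at 600 rpm at room temperature. Centrifuge for 15 minutes at 15,000 × g, discard the liquid, and sonicate the pellet into 1 mL of amine-free buffer. Now bring DTSSP to 5 mM and stir for one hour at 4 °C. Stop the reaction with 30 mM Tris, pH 7.4, for 15 minutes. Finally, spin at 20,000 × g for 30 minutes at 4 °C and sonicate into your tracking buffer.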